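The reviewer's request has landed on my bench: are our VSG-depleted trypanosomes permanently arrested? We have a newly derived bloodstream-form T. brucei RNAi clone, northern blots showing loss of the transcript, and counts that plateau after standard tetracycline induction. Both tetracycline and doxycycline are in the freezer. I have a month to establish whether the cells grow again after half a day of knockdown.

My answer will only mean something if induction really ends at the wash. Starting from 1 µg/ml tetracycline, even a 500-fold dilution leaves about 2 ng/ml, which can be enough to arrest these cells.

I could start at that lower tetracycline dose, but doxycycline is said to be steadier between experiments. The evidence is slight, so I'll watch my own repeats. Its potency needn't prevent recovery if I use very little.

Week one therefore goes to a doxycycline series centred on 300 pg/ml and extending tenfold each way, in medium with tetracycline-free serum. I'll pick the smallest dose that always matches standard induction. Success at 300 doesn't excuse skipping 100.

After a 12-hour pulse, I'll pellet, wash with 20 ml of medium, and maintain selection while tracking growth and VSG mRNA for three days or more. A day's lag wouldn't surprise me.

Regrown cells must arrest again on full induction. I'll also plate tenfold dilutions at washout, calculating cloning efficiency as −ln(fraction of empty wells) divided by cells per well. Comparing that with washed, uninduced cells will show whether only a minority came back.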